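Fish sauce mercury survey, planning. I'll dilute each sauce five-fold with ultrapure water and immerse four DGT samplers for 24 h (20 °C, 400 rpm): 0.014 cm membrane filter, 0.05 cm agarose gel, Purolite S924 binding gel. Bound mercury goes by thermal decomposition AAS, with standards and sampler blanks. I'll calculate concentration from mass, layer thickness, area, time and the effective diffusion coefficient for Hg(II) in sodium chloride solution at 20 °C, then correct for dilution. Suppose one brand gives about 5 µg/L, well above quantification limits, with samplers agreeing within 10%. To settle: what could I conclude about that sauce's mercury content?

If I picture a mercury ion in this sauce, I find it surrounded by amino acids and peptides, still roughly 10 to 30 g/L after dilution. Chloride is plentiful, but sulfur groups bind mercury far more strongly, and even traces outnumber it. So it probably reaches the sampler as an organic complex, unlike the small chloro complexes used for calibration. It crosses the gel more slowly, then must swap its ligand for a resin thiol. If bound to a large aggregate, it may never arrive.

Would that matter? Calculated concentration scales inversely with the assumed coefficient, and a complex ten times heavier diffuses roughly half as fast. A twofold underestimate is therefore plausible. All four samplers would share it, so neither their agreement nor the blanks would expose it.

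I also expect some methylmercury from the fish, which the AAS counts but the Hg(II) coefficient doesn't specifically describe.

I would conclude that the sauce contains mercury, probably more than 5 µg/L, and treat that figure as an operational lower estimate. For a real concentration, I'd determine the effective coefficient in spiked, equilibrated, five-fold diluted sauce and check it against an independent total mercury measurement, such as digestion with cold-vapour fluorescence, before ranking brands or judging compliance.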